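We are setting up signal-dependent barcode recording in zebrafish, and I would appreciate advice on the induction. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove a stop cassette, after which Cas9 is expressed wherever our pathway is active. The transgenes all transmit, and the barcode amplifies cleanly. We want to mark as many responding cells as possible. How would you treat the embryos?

Above all, give 16 short thermocycler pulses while the embryos sit in 4-OHT. Start at 24 hours post-fertilization, with each embryo in a separate PCR tube holding 100 µl of 10 µM drug in embryo medium. Each cycle is 25 minutes at 37°C followed by 45 at 28.5°C. Leave lid heating off and change the solution after cycle four.

Beforehand, give a 35-minute, 37°C shock at 8 hours and an overnight soak in the same drug concentration. Afterward, at about 48 hours, soak them in dishes for another four hours and wash. Both soaks are at 28.5°C.

Although excision is irreversible, each burst of CreERT2 apparently reaches few cells. One to three isolated shocks leave most barcodes intact, whereas cycling can edit the large majority and is generally tolerated. The price is longer deletions, so save short amplicons and report what fails to map.

This recipe has had little validation. Sequence day-three heads alongside single-shock and no-drug cycled controls, and monitor survival to day six.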